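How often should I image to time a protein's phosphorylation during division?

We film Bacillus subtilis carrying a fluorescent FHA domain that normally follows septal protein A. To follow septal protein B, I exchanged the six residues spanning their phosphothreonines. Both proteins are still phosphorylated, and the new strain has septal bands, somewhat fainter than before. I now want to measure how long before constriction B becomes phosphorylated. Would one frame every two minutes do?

First establish whose phosphorylation you are filming. A fainter band is just what you could see if A still recruits the sensor. An FHA domain may touch its target outside the phosphopeptide, and one protein may supply most of the available phosphothreonine. Your swap need not have changed either, so you could be timing A.

1. In the swapped strain, replace A's phosphorylated threonine with alanine, and separately do the same for B. This matters most. If the band needs A's site and ignores B's, you have no B reporter. Check morphology in your filming medium, since defects can depend on it. Removing A's site need not uncover B.

2. With the original substrates, compare FHA domains that prefer different peptides. If all follow A, suspect its abundance, accessibility, or slow dephosphorylation.

3. Keep your swap as a diagnostic. Because both chimeras are phosphorylated, continued dependence on A would show that the motif alone does not decide.

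4. Model the sensor with each whole phosphoprotein, for example in AlphaFold3. Both may dock with similar confidence, so compare interfaces and predicted aligned errors. Look for contacts unique to A, including ones outside the domain's usual binding loops.

5. Mutate the contact in A, in the sensor, and in both. A non-recruiting FHA homolog can suggest replacement loop residues. Less septal signal from either change, and less again together, supports the contact. Verify unchanged phosphorylation and sensor abundance, and watch for bright aggregates, which can mimic lost binding.

6. In a background lacking A's site, screen other domains or give B the secondary surface plus the motif. Require the signal to vanish without the kinase or B's threonine. Then restore A's site and retest, since you want normal division timing.

Neither retargeting route is proven, and the explanations rest on limited modeling and imaging without affinity measurements. Choose your frame interval once the band demonstrably depends on B.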